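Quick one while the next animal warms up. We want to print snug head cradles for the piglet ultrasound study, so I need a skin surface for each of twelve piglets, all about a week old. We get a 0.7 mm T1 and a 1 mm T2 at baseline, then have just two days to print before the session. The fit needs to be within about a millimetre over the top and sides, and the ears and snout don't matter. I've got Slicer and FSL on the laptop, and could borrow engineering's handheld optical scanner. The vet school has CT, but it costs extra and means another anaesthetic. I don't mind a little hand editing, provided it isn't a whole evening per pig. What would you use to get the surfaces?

I'd use the 0.7 mm T1 in Slicer. Skin against air is clear enough for about millimetre accuracy, so CT isn't worth another anaesthetic. Allow roughly 20 to 30 minutes per pig once practised.

1. Scan with the whole head in view and 3D distortion correction on. Keep pads and straps off the top and sides, or you'll print their dents.
2. In Segment Editor, threshold about halfway between air and skin intensity. Run N4 bias correction first if brightness is uneven.
3. Keep the largest island, apply 2 to 3 mm closing, and fill internal cavities.
4. Trim the ears and snout with Scissors, smooth lightly, and check the outline against the T2, since fat shift can displace the apparent edge.
5. Add about 2 mm with Margin, use Hollow with the segment as the inside surface to make a 3 mm shell, then cut openings for the head, ears and probe. Export as STL.

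Take up the clearance with thin foam, because piglets this age grow noticeably even in two days. Print the first cradle straight away and try it on while there's time to adjust.

Borrow the optical scanner only if the MRI clips or compresses the head, and use it during the baseline anaesthetic. Smooth the bristles down first, as they spoil the surface.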